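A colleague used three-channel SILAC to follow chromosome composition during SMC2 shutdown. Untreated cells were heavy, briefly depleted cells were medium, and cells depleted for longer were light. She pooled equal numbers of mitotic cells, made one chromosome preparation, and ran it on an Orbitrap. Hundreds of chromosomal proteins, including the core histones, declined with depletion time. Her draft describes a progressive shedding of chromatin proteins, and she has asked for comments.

The falling histones suggest that this time course may be tracking chromosome recovery. Condensin-depleted chromosomes seem to survive purification poorly, even alongside controls, and losses can approach half. Dividing these data by H4 is an unreliable repair, because it could make constant background appear to accumulate.

Repeat the experiment with each time point isolated on its own, keeping cultures about 80% mitotic and pooling roughly three preparations apiece. Before adding SDS, determine each pool's DNA concentration, c, within PicoGreen's linear range. Combine the same DNA mass, m, from all three channels by pipetting m/c of each. Verify that the core histones are now balanced, and only then calculate log2(R_protein/R_H4), where R is medium/heavy or light/heavy. Modest trends need to recur in fresh pools.

Fragility is an inference from a single cell line, so test it here. Declining DNA yield per mitotic cell with unchanged micrococcal nuclease ladders would favor chromosome loss over histone shedding. Any shedding that remains in the draft should be supported by imaging intact cells.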